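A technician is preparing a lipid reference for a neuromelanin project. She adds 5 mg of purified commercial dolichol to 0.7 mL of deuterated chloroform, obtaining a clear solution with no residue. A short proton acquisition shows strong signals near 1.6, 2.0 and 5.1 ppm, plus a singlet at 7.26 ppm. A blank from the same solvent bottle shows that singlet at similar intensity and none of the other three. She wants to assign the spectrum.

Question 1. When would one spectrum and a blank be inadequate, and is this such a case?

They are inadequate when the liquid holds a small, unrepresentative share of a solid. Washed neuromelanin is an example, because only around 5% dissolves in DMSO. Loosely associated traces then become conspicuous, including an aromatic signal at 7.2 ppm, and the blank cannot expose them. Assigning that material requires two or three further extractions of the same pellet and a diffusion measurement.

Here, the sample left no residue. The tube holds its components in their original proportions, so minor impurities have not been enriched. The ordinary comparison with a blank is appropriate.

Question 2. What steps should she follow to make the assignments?

She should first phase the spectrum and correct its baseline. Next, she should identify the singlet shared with the blank as residual protonated chloroform and use it to reference the scale at 7.26 ppm. Its closeness to the aromatic peak in pigment extracts is a coincidence.

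She can then assign 5.1 ppm to dolichol's olefinic protons, 2.0 ppm to its allylic methylene protons, and the signals around 1.6–1.7 ppm to its methyl groups on double bonds. Finally, she should integrate these regions, allowing enough relaxation time between scans, and look for a ratio of roughly 1:4:3. If she wants confirmation, COSY should link 5.1 with 2.0 ppm, and HSQC should link 5.1 ppm with carbon near 125 ppm.

Question 3. Does she need more preparation or instrument time before filing the reference?

She does not. There is no pellet to extract again, and prolonged stirring would release nothing more. Milligrams of dissolved lipid give ample signal without thousands of scans or water suppression, and no unexplained peak calls for diffusion analysis. She should record the solvent and temperature, noting that shifts may differ slightly in DMSO, and file the assigned spectrum.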